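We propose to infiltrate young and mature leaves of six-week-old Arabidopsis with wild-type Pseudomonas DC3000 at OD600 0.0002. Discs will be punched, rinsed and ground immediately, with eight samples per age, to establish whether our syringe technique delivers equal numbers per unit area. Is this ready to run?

**Review.** Both groups receive an agent that can alter the tissue being compared, which can conceal differences whenever the readout depends on that tissue's response. In growth assays, DC3000 can reach equal numbers at both ages while a coronatine-deficient mutant does better in young leaves, probably because coronatine suppresses salicylic acid defences. Labs report mixed results, so resistance studies should check both strains.

Here, however, the discs are ground immediately. Whatever the bacteria begin doing to defence, they cannot change how many the syringe delivered. Run it as proposed with the wild type. Keep disc area and rinsing uniform, plate promptly, and report the age difference in log₁₀ CFU/cm² with its confidence interval.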